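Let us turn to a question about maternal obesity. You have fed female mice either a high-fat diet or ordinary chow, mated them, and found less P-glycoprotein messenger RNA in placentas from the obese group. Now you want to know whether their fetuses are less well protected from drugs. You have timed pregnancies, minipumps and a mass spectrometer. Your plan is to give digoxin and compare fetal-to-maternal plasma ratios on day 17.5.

You would probably see very little, even if the diet had halved the pump's activity. Picture two rooms sharing a wall. These are the two syncytial layers of the mouse placenta. P-gp guards the wall, but small pipes, the connexin26 gap junctions, run straight through it. A narrow molecule that crosses membranes poorly, like digoxin, seems to use the pipes. Its fine reputation comes from brain and cultured cells, which lack this arrangement.

In a model, the pump's effect is scaled by 1/(1 + 2Pgj/Pdiff), with Pgj the permeability through junctions and Pdiff that through membranes. So your main decision is to pick something wide and lipophilic, and the default is paclitaxel. For alternatives, look for high passive permeability and a minimal projection diameter above about 1.4 nm. Molecular weight will mislead you.

Now forecast your signal. If knockout multiplies the steady-state plasma ratio by R, and a fraction a of activity survives, expect a fold change of R/[1 + a(R − 1)]. R is around seven or eight for paclitaxel at this age, so half activity gives a rise of about three quarters. Digoxin gives about a sixth.

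Infuse about 3 µg/h under the skin for 48 hours, and verify that concentrations have flattened. Fetal levels will be tiny, so your assay should reach 0.2 ng/mL.

Paclitaxel's drawback is heavy protein binding. Measure free fractions by equilibrium dialysis for each diet, and multiply your ratio by the fetal free fraction over the maternal one. Expect roughly a threefold correction. Match ages, because fetal albumin triples in the preceding two days.

Then include knockouts or an inhibitor, and quantify MDR1A and MDR1B in the labyrinth. Free ratios stay below one even without P-gp, perhaps through other transporters.

Remember that the size rule rests on few drugs, so test any new probe against knockouts. And carry none of these numbers over to the single-layered human placenta.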